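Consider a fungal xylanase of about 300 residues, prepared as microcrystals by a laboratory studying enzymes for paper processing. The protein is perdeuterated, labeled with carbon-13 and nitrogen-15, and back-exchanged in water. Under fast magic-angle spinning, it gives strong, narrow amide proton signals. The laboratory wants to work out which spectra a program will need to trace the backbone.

Each standard 3D peak reports one carbon and one amide. When two amides coincide, their two CA and two CO shifts allow four pairings, only two of them real. Such ambiguities multiply along a long chain, stalling the usual six spectra.

It follows that you should also schedule either 4D (H)COCANH and (H)(CO)CACONH, which measure both carbons together, or 3D (H)N(CA)(CO)NH and (H)N(CO)(CA)NH, which connect neighboring nitrogens directly. One pair may double automated coverage, while more adds little. That estimate is untested here, so compare runs with and without the pair.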